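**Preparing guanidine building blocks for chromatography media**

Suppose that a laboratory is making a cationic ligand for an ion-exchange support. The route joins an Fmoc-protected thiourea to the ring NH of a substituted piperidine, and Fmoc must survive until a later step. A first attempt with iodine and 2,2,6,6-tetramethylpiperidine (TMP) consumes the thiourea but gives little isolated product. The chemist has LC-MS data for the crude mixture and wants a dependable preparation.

The choice of base matters most. Iodine and base turn the thiourea into a carbodiimide, which the intended amine must capture. TMP serves well when that amine is primary. However, TMP has an NH of its own, and against a secondary amine its bulk does not keep it out of the reaction. Its adducts can become the major side products, and lowering the dose still leaves a competitor present.

Use N-ethylmorpholine (NEM) in its place. This mild tertiary amine cannot give a stable guanidine adduct. Be generous with it, because a large excess increases the yield without cleaving Fmoc.

The amounts, times and wash below are starting points.

1. Dissolve 0.11 mmol of the amine in 2–4 mL of dry dichloromethane.
2. Add 0.12 mmol of iodine (30 mg).
3. Add 1–2 mmol of NEM (127–253 µL).
4. Add 0.10 mmol of the thiourea last.
5. Stir at room temperature. Sample at 15, 30 and 60 minutes, and continue until no thiourea remains.
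6. Evaporate the solvent, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

Side reactions also consume thiourea, so judge the outcome by neutral mass. The desired guanidine equals thiourea + amine − 33.99 Da. In the original crude mixture, look for the TMP adduct at thiourea + 107.16 Da. A species at thiourea − 15.98 Da is the urea formed by water, and a loss of 222.07 Da indicates Fmoc removal.

Support for these conditions is narrow and comes from morpholino nucleosides, so a piperidine needs a pilot. Set up small reactions with about 5, 10 and 20 equivalents of NEM, measure the product in each, and scale up at the loading where the yield stops rising.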